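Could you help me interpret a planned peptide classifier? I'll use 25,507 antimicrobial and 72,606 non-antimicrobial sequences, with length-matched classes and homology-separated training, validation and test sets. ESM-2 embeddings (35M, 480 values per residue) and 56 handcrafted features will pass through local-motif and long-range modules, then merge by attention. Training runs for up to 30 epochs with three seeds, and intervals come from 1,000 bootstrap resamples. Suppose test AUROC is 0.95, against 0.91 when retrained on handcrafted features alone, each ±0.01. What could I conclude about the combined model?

Length matching and homology separation remove two major shortcuts, and a 0.04 gap is well beyond your ±0.01 intervals, assuming the three seeds agree. The 35M encoder might miss information that a larger ESM-2 captures, but that would only leave room for improvement. It could not create the advantage you measured.

You could conclude that the combined model discriminates better than the handcrafted-only version on held-out sequence families from this dataset. It ranks a random antimicrobial peptide above a random negative about 95% of the time, against 91%, so adding the embeddings through this architecture cuts misranked pairs from roughly 9% to 5%.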